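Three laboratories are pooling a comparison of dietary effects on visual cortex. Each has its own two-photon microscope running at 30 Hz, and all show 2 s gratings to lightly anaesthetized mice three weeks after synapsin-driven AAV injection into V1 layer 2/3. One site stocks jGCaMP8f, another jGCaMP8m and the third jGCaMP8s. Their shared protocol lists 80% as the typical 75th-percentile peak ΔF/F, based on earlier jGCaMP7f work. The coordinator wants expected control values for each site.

**1. What should each site expect?**

Multiply the old benchmark by the indicator ratio for this stimulus and frame rate. The jGCaMP8f site should expect about 80% × 0.4, or 30%. The jGCaMP8m site should expect about 80% × 0.85, or 70%, and the jGCaMP8s site about 80% × 1.9, or 150%. Neuropil correction, baseline, cell inclusion and trial count must match.

**2. All three indicators give larger single-spike signals than jGCaMP7f. Why does one score so much lower?**

A grating evokes a train of spikes, and jGCaMP8f's rapid decay and more linear response probably allow less build-up. Frames 33 ms apart also miss its brief peaks. Single-spike sensitivity captures neither effect. Even a cautious target of 60% would make its healthy controls look impaired.

**3. Can these predictions serve as limits of normality?**

They cannot, because they rest on limited data and describe only a centre. Each site needs per-animal scores from its own healthy controls with the same indicator. A site that changes frame rate or stimulus must also remeasure its ratio.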